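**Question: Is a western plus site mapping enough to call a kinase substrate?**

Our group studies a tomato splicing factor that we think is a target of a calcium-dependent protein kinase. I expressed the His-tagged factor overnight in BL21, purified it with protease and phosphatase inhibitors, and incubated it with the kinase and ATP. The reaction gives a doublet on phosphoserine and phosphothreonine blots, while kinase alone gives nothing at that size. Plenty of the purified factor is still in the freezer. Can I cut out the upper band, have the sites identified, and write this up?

**Best answer**

First thaw some of that factor and test it alone. Bacterial kinases can phosphorylate a plant protein during expression, although it has no kinase domain itself, and your inhibitors may have preserved that phosphate. Your doublet might have looked identical before the reaction.

1. Probe the untreated factor with both antibodies. Have both bands analysed by mass spectrometry for phosphoserine, phosphothreonine and phosphotyrosine. Running faster does not make the lower band unmodified.
2. Repeat the assay using this one batch throughout. Include reactions with no kinase, inactive kinase, no substrate and no ATP.
3. Preferably, supply gamma-labelled radioactive ATP. Phosphate acquired in BL21 is invisible on the autoradiograph, so you see fresh transfer directly.
4. If you stay with westerns, use unsaturated exposures and divide each phospho-signal by the amount of factor in its lane. Subtract the no-kinase ratio from the complete-reaction ratio. The difference must be reproducible and depend on ATP and active kinase.
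5. Send treated and untreated material for mapping in the same submission. A site is a candidate for your kinase only if it is new or more abundant after the reaction. You can say nothing about stretches that yield no peptides.
6. Mutate the candidates and confirm that new incorporation drops. Do not assume that sites already present are used in tomato, even if a predictor scores them highly.

You may be tempted to strip the factor with phosphatase and call that zero. However, lambda phosphatase can leave signal behind even at a higher dose, and alkaline phosphatases may make no visible difference. What survives can still be real phosphate. Verify any treatment, remove or inhibit the enzyme, and keep the measured baseline for both blots and maps.

There is too little evidence to say how many proteins are affected. Should step 1 come back negative, carry on with the usual controls.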